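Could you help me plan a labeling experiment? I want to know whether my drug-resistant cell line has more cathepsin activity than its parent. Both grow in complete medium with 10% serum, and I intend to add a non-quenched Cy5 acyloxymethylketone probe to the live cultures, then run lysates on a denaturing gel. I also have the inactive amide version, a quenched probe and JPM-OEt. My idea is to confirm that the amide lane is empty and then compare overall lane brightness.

Your probe will be sitting in 10% serum, which is rich in albumin. Non-quenched probes of this family can label albumin without their warhead, and SDS-PAGE doesn't remove the signal. Expect a strong band near 66 kDa in both the active and amide lanes. Demanding an empty control could make you discard a good experiment, and lane brightness could differ simply through albumin carryover.

Here is what I would do.

1. Pretreat both lines for one hour with 50 µM JPM-OEt or 0.1% DMSO.
2. Add each probe at 1 µM for four hours, keeping vehicle-only wells.
3. Load equal protein and scan the entire gel.
4. Identify bands, usually at 24–35 kDa, that the inhibitor suppresses and the amide doesn't label. Compare these individually between lines.
5. If background interferes, try the quenched probe. It labels albumin only weakly but may miss cathepsin B.

This behavior is documented for just one probe family, so let your own amide lane establish how much background you have.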